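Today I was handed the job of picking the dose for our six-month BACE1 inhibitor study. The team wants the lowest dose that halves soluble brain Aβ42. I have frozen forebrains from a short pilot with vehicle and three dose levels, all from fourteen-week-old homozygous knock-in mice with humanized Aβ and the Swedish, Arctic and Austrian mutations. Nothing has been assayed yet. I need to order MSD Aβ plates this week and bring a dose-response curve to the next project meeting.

My curve depends on measuring Aβ42 after the drug has lowered an already small amount. If treated samples fall below the quantification limit, I cannot locate the halfway point. The choice of detector therefore comes first.

My instinct is 6E10, because Arctic changes a residue that 4G8 covers. But that only tells me binding might differ. It says nothing about background, accessibility or which forms of Aβ these brains contain. The 4G8 panel is actually described as more sensitive in young Arctic homozygotes. Support for that is slim, so I will request both kits and take 4G8 if only one is approved.

I will work in this order.

1. I will homogenize in Tris-buffered saline, spin for an hour at 100,000 g and collect the supernatant. The pellets get three hours in 5 M guanidine, so I can check insoluble Aβ too.
2. I will make separate vehicle and top-dose pools and split each between the kits. Dilutions will start from neat supernatant and from 1:20 guanidine extract, whose standards need 250 mM guanidine at that dilution.
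3. I will choose whichever kit stays quantifiable furthest down the series with acceptable linearity and spike recovery. Aβ42 has to pass by itself, however good Aβ40 looks.
4. I will assay each animal and calculate the fraction remaining as its reading divided by the vehicle mean.
5. I will fit that fraction against dose and estimate where it crosses 0.5, with an uncertainty interval.

Would under-reading of Arctic peptide shift my dose? It should not, provided it multiplies every reading by the same factor, because these mice are all homozygous and the factor divides out. I could not assume that in heterozygotes. My slides will show fold changes and Aβ42/Aβ40, with concentrations labelled as relative to the kit calibrator.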